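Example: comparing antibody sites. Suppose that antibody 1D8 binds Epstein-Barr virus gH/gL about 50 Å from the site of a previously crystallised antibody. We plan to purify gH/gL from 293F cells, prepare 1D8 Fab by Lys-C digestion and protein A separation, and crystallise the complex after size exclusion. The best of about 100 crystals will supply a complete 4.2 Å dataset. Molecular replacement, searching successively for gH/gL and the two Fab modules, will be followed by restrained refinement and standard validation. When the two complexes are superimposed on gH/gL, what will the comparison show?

Start with the scale of the question. The gH/gL ectodomain is an elongated molecule roughly 100 Å long, and an antibody footprint is typically about 20 to 30 Å across. Two sites 50 Å apart are therefore separated by about half the length of the antigen. At 4.2 Å, most side chains are poorly defined, but domain shapes, helices and the general course of the backbone are visible. Superposition on gH/gL should be good to within a few ångströms, far less than the separation being measured.

Could molecular replacement with such data put the Fab in the wrong place? To mislead us, a false solution would have to move a whole Fab by tens of ångströms and still survive the later steps. A complete dataset at this resolution contains thousands of reflections, and the known gH/gL structure supplies substantial phase information before the Fab is added. The variable and constant modules are placed separately, which accommodates the flexible elbow and also provides a check, since they must join into a sensible Fab with its binding loops facing the antigen. A grossly misplaced module would pack badly, fail to improve the free R factor and leave unexplained density at its true position. The planned refinement and validation would expose an error of that size, so it is not a realistic threat to this comparison.

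The resolution does limit finer description. We can identify the surface covered and the angle of approach, while individual hydrogen bonds and side-chain contacts will remain tentative.

The superposition will show the two Fabs bound at clearly distinct sites on gH/gL, about 50 Å apart, with non-overlapping footprints. Antibody 1D8 recognises a different epitope from the previously crystallised antibody.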